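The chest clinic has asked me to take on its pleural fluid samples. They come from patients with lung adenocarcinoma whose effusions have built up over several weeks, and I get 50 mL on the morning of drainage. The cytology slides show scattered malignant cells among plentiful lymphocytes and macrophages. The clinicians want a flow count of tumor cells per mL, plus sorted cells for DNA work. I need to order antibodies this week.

These tumor cells have been bathing among leukocytes. Carcinoma cells can take up CD45 from leukocyte vesicles within hours, so the usual CD45-negative gate could throw some away. The evidence I know concerns blood, so I must measure the fraction in this fluid myself.

I'll order CD3, CD14, CD16, CD19, CD20 and CD56 in one color as a lineage cocktail, dropping any marker the tumor expresses. CD45, EpCAM, a viability dye and a nuclear stain each get their own channel. I'll stain on arrival, since the CD45-positive fraction falls in culture.

After recording the volume, I'll gate singlets and scatter generously enough to include leukocyte-sized cells, then keep live, nucleated events. I'll separate lineage-negative from lineage-positive cells and take the EpCAM-positive ones from both. Fluorescence-minus-one controls and fully stained benign effusion, my substitute for healthy blood, will set that threshold. Only then do I use CD45, to divide the lineage-negative cells into two subsets that are both collected.

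The lineage-positive, EpCAM-positive events need a third tube. They could be macrophages, doublets, or tumor cells carrying CD3, CD14 or CD16, so I can neither count nor discard them unseen. I'll image them along with the CD45-positive subset. Where possible, I'll compare single-cell copy-number profiles from all three tubes with the patient's leukocytes, which should be flat. I'll sort spares, because most cells may fail sequencing quality control.

Equal volumes of benign fluid will give me each subset's background. For recovery, I'll spike in tumor cells kept for about 16 hours across a permeable insert from leukocytes, first confirming that they are now CD45-positive and still lineage-negative.

Cells per mL will be (both lineage-negative subsets + verified lineage-positive tumor cells) / fluid volume. My report will list the subsets individually and say that this approach is unvalidated in effusions and misses clusters and EpCAM-negative cells.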